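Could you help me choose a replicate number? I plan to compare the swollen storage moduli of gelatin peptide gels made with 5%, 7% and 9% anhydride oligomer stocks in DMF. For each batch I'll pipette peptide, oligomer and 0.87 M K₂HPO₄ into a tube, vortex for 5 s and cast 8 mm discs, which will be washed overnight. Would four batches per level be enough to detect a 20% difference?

That depends on the scatter between batches, and your procedure may create some of its own. You are asking one short vortex to disperse a strong salt solution while the mixture is already reacting. When setting competes with mixing, each sample preserves however far the mixing happened to get.

In this system, concentrated phosphate produces a white precipitate with the peptide, probably by salting it out locally. With oligomer in the tube, cross-linking starts before that clears, and the gels come out uneven and too soft. Extra replicates would only estimate the wrong modulus more precisely. Nor can you assume an equal loss at all three levels, so a real effect of oligomer content could be obscured.

The precipitate does redissolve, so let it do so before the oligomer goes in. Add 40 µL of your phosphate to 160 µL of 37.5% peptide and mix thoroughly for at least 30 s, longer if any haze remains. Then add 200 µL of oligomer, start the timer, vortex for 5 s and cast promptly. Don't hold the phosphate back until the end, since the solid would then have to dissolve during the reaction. Make a few independent pilot batches from fully cleared premixes, and use their standard deviation to calculate how many you need.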